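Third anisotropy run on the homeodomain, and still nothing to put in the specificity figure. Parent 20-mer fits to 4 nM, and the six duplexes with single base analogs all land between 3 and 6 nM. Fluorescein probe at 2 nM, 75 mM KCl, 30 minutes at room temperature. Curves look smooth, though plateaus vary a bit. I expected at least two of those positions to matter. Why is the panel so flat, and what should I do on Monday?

My best bet is that the assay is too tight to show the differences. With 2 nM probe and an apparent 4 nM Kd, you may mostly be titrating DNA, especially if the protein is only partly active. A much tighter parent and a weakened variant would then look alike.

On Monday:

1. Refit with the quadratic binding equation, floating the plateaus. Check total fluorescence too, since intensity changes on binding can distort anisotropy fits.
2. Titrate the parent at 2 nM and 0.5 nM probe, or as low as you can read. A falling midpoint confirms depletion. A titration at 50 nM probe gives the active protein fraction.
3. Try 150, 200 and 250 mM KCl, aiming for a parent Kd of 20 to 50 nM. This also suppresses nonspecific binding, the next likeliest cause, so include a scrambled duplex.
4. In that buffer, test the parent and your two favorite analogs. Read at 30 and 90 minutes to confirm equilibrium.

If salt doesn't separate them, compete unlabeled variants against the labeled parent, which also removes any dye contribution from the comparison. If they still match while scrambled DNA binds far more weakly, those substitutions have little net effect, and full base-pair swaps are your next panel. If any analog was uracil in place of thymine, include both C:G and 5-methyl-C:G there to see whether adding the methyl helps, since a complex may rearrange to offset its loss.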